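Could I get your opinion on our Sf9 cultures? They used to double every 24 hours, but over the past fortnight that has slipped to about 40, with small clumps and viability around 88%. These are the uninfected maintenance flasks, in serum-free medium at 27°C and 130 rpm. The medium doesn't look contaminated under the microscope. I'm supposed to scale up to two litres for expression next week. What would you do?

I'd thaw a low-passage vial today and hold off scaling up these cells. You want doubling in 24 to 30 hours and viability above 95% before infecting.

My best bet is high passage number or repeated overgrowth, followed by a changed or ageing medium lot, then temperature drift or poor aeration. Seed the current cells at 1 million/mL in current and fresh-lot medium, and count daily for three days. Keep vented flasks no more than a third full, split before 4 million/mL, and check the shaker with an independent thermometer.

If neither flask recovers, discard them after testing for mycoplasma and checking cell diameter, since swelling suggests stray baculovirus.

A thaw needs two to three weeks to reach two litres, so borrow a healthy culture if next week is fixed.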